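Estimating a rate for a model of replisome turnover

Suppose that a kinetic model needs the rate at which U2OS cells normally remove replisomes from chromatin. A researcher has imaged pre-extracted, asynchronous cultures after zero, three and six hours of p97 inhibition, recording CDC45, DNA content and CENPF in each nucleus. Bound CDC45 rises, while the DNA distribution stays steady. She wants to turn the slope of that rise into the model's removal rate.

The usual approach takes a steady DNA distribution as proof of normal cycling, but phase fractions reflect only relative phase durations. Slowing every phase together leaves them unchanged, and hours of p97 inhibition appear to do this almost to the point of arrest. The slope can represent normal removal only if forks keep terminating at their usual rate. Stalled forks break that assumption while still carrying CDC45.

A final EdU pulse reveals reduced synthesis, but cannot show how far cells have travelled. Before fitting anything, follow a labelled cohort in parallel dishes, using these starting conditions.

1. Label with 10 µM EdU for 20–30 minutes before treatment. Harvest one dish to define the starting point.
2. Wash out the label, then add inhibitor or vehicle.
3. Harvest at three and six hours, and at the time when vehicle cells complete S phase in a pilot.
4. Stain for EdU, DNA and phospho-histone H3.
5. For labelled cells that have not divided, calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). This begins near 0.5 and approaches 1 as replication finishes.
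6. Verify that the vehicle cohort advanced. Compare the gain in position between conditions, and the fractions of labelled cells reaching 4N or re-entering G1.
7. Compare mitotic fractions, and measure synthesis by pulsing separate dishes with EdU at the endpoint. Expect the inhibitor to lower both.
8. Inspect the G2 gate, because p97 inhibition dims CENPF and yields smaller G2 nuclei.

Normal progress and synthesis support reading excess G2 CDC45 as failed unloading. If the cohort lags, keep the slope out of the model. Matching nuclei by DNA content will not rescue it, since they may hold both stalled and terminated replisomes. Test retention through LRR1 or UBXN7 depletion, checking that EdU incorporation is preserved.

Arrest outside S phase is inferred from markers, and the slowdown must be measured for each line and dose.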